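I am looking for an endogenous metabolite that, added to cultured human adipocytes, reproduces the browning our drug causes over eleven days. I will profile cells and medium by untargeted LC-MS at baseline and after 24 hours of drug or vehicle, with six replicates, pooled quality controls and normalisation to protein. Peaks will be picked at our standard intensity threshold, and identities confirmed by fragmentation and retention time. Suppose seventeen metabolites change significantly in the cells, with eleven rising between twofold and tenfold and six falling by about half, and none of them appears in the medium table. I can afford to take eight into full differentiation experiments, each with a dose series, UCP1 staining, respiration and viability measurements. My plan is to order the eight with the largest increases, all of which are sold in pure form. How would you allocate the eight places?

Six replicates, pooled controls and confirmed identities give me reasonable confidence in your seventeen changes, and protein normalisation handles differences in cell material. Sampling at 24 hours also favours early events over the consequences of finished browning. But fold change says little about potency. A tenfold rise could be a by-product of fat mobilisation, or a substrate accumulating because its use is blocked.

What does a fall mean? The drug might suppress production, in which case adding the compound is unlikely to mimic it. It might instead increase consumption or release. A metabolite driven out of the cells could fall by half inside while rising outside, where it could act on surface receptors. That would be an especially good candidate for you, because adding it to the medium would reproduce the relevant exposure. Your ranking excludes all such compounds.

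The medium table seems to argue against release, but the volumes matter. A culture typically has microlitres of cells beneath millilitres of medium, so anything exported is diluted several hundredfold or more. Losing half of a 10 µM cellular pool might add only 10 nM outside. That can be enough to activate a receptor while falling below a standard peak threshold, particularly in a salty medium that suppresses ionisation. None of the seventeen was listed there under either treatment, so you have no comparison showing that their external levels stayed constant.

Choosing only the largest increases could therefore leave you with eight careful negative experiments and the active compound untested. Your dose series and viability measurements would not reveal that omission. Release is only a possibility, but examining it costs far less than one differentiation experiment.

Before ordering, I would extract the seventeen known masses from the raw medium data without the threshold, using targeted measurement if the signals are too weak. Give the first places to compounds that the drug increases outside, including any that fall inside, and fill the rest with the largest cellular increases. I trust that allocation more, although neither guarantees a hit.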